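# Matching Drosophila neuroblasts across segments when some segments have an extra cell

Repeated body segments do not always contain the same cells, and an extra cell can take the position you expect its neighbour to hold. In the stage-12 Drosophila embryonic nerve cord, thoracic hemisegments (half-segments) have five neuroblasts, or neural stem cells, that express the marker Eagle, whereas abdominal ones have four. The Hox genes Ubx and abd-A exclude the extra cell from the abdomen.

The extra cell sits in row three, column three, the position that the neuroblast NB3-3 holds in the abdomen. Thoracic NB3-3 is one place further from the midline. Matching by grid position therefore pairs two different stem cells with different progeny, and that mismatch can be mistaken for regional variation in one cell. The classical list of four (NB2-4, NB3-3, NB6-4 and NB7-3) also leaves the thoracic count one short.

Eagle staining reveals the fifth cell but cannot say which neighbour is NB3-3, because both express it. The marker Msh, also called Drop, separates them: the extra cell is Msh-positive, while NB3-3 is Msh-negative in both regions. The extra cell is provisionally called NB3-4, but other maps use that name differently, so record markers alongside names.

A workable way to identify the cells is as follows:

1. Co-stain stage-12 embryos for an eagle-lacZ reporter and Msh, adding Deadpan to distinguish neuroblasts from their progeny.
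2. Set aside NB6-4 and NB7-3, the Eagle-positive cells at the rear of each hemisegment. Abdominal NB6-4 is a glial precursor but counts among the four.
3. Score the remaining Eagle-positive, Msh-negative neuroblast as NB3-3.
4. In the thorax, score the Eagle-positive, Msh-positive neuroblast immediately medial to it as NB3-4. Do not confuse this with NB2-4, which also has both markers but lies lateral to NB3-3 in both regions.

To check an existing method, compare Msh in the cell it calls NB3-3 in the last thoracic and first abdominal segments (T3 and A1) of the same embryo. If that cell is Msh-positive only in T3, you are matching different cells.

These counts apply to wild-type embryos at stage 12, once all neuroblasts have formed. The thoracic count falls later, because NB6-4 and NB7-3 die before embryogenesis ends. The pattern isn't established for head or terminal segments.

For work confined to typical wild-type abdominal segments, the classical four and the usual NB3-3 position are fine. Whenever the stage-12 thorax is included, expect five Eagle-positive neuroblasts per hemisegment there, and identify NB3-3 as the Msh-negative lateral neighbour of the extra cell.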